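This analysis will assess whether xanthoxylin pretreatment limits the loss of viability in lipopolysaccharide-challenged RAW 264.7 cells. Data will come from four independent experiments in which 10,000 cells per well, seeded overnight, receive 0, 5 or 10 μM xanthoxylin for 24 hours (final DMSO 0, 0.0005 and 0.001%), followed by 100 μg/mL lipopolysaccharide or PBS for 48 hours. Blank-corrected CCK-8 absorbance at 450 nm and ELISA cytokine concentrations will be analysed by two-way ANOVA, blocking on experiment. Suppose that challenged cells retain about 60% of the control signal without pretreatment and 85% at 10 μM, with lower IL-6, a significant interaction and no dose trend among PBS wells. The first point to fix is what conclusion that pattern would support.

This pattern would support the conclusion that xanthoxylin pretreatment partly protects RAW 264.7 cells against lipopolysaccharide-induced loss of viability, as measured by CCK-8, with an accompanying reduction in IL-6. At 10 μM, the loss falls from 40 to 15 percentage points, so roughly 60% of it is prevented.

The significant interaction shows that the effect of xanthoxylin depends on the challenge, and the flat PBS series argues against a general boost to growth or dye reduction. IL-6 falls while the viable-cell signal rises, so its decline is not explained by having fewer cells.

Although DMSO increases with dose, its highest concentration of 0.001% is a hundredfold below the 0.1% routinely tolerated by these cells. That is too little to plausibly produce a 25-point difference, and the PBS wells receive the same amounts without showing a trend. The protection can therefore be attributed to xanthoxylin, and will be reported as the difference from challenged cells without pretreatment at each dose, with confidence intervals based on the four experiments.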